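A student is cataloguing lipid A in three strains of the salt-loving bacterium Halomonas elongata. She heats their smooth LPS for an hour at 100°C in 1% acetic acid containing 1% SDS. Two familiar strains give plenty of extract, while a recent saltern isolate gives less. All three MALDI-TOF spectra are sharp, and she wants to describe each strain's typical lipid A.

Question 1. Can she trust the sharp spectra?

She cannot yet. A recipe that works for two strains may barely cleave a third, and uncleaved LPS is almost invisible in the spectrum. The peaks might represent an unusual minority. How frequently strains resist is unknown, so each newcomer needs testing.

Question 2. How does she find suitable conditions?

She silver-stains a gel carrying equal amounts of heated and unheated LPS, with a known cleaver as a control. A leftover ladder fainter than a 1:10 dilution of unheated LPS implies at least about 90% cleavage. Otherwise she doubles acid and SDS to 2%, then to 4% if needed, checking hourly through four hours each time. She adopts the gentlest setting that removes the ladder, for that strain only.

Question 3. What makes a result from harsher conditions believable?

It should match a fresh LPS preparation cleaved another way, such as with 1 M acetic acid at 100°C for 1.5 to 4 hours. Since both methods might strip phosphate, aminoarabinose or acyl chains, she also compares a familiar strain under normal and harsher treatment.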